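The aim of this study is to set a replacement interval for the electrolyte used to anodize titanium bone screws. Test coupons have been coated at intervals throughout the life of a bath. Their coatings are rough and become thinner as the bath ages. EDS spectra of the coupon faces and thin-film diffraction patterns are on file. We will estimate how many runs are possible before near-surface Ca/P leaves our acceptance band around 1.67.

The replacement interval will be based on polished cross-sections. Face-on ratios can be higher by up to about 0.5, and the difference varies with the coating. A calcium-poor coating from an exhausted bath could therefore pass, and no fixed correction would be reliable.

Coupons will be cut perpendicular to the face, set in conductive resin, polished and imaged to verify edge retention. Each bath age will receive at least three separate line scans at 12 kV, with three points per micrometer, or ten for thin coatings.

The analysis window will be the outermost 2 µm, without resin or voids, shortened to avoid the titania-rich layer. Coatings near 1 µm will use 0.5 µm and be flagged for signal mixing. Each scan will yield one ratio of mean calcium to mean phosphorus atomic percent.

We will plot the mean and spread against run number and schedule replacement before that spread leaves the band. Because absolute accuracy is unestablished, the interval will be checked against apatite peaks in diffraction. Face-on values will also be reported, as polishing may remove soluble calcium.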